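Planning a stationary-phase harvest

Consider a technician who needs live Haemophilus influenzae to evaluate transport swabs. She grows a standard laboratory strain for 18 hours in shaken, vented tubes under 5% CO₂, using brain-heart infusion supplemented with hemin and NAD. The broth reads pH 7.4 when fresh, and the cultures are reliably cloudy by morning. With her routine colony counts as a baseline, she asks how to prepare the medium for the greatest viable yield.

A pH that suits early growth need not suit overnight survival. Because these bacteria release acid, a neutral culture sours as it ages, and a cautious increase of a few tenths supplies little extra base. They tolerate a start as alkaline as pH 9.0, from which the technician can expect around fourfold more viable cells at harvest.

She should dissolve 3.7 g of powder in 90 ml of water, autoclave and cool it, and bring it to pH 9.0 with 1 M NaOH. The broth is then made up to 100 ml and filter-sterilized. Hemin (10 µg/ml) and alkali-sensitive NAD (2 µg/ml) are added immediately before inoculation.

As the best value is not firmly established across strains, she should seed broths at 7.5, 8.5 and 9.0 identically on three different days. The deciding quantity is the 18-hour viable count, found by multiplying colonies by the dilution factor and dividing by the milliliters plated. Cloudiness persists after death and is no substitute.

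The approach is unsuitable for broth with added ornithine, which some strains convert to alkaline putrescine.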